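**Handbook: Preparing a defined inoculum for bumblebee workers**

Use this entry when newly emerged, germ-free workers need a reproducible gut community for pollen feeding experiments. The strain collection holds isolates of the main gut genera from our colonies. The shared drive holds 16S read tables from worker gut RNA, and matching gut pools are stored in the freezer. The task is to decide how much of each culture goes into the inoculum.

Most people would first copy the RNA percentages, but these reflect ribosome content and can inflate or change the leading taxon.

1. Sequence 16S from the pools' DNA, because inocula are mixed by cell number.
2. Divide each member's mean abundance by the members' total, so that shares sum to one.
3. Mix equally dense viable suspensions by share, because wrong ratios can make helpful strains worse than none.
4. Check survival and weight against germ-free and naturally colonized workers, because findings are mixed and may not extend to bees.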